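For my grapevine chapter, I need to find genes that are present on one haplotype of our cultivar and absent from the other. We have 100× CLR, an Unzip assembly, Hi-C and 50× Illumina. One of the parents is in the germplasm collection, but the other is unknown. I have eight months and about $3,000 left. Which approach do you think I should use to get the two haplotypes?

I'd spend the money on HiFi reads and assemble with hifiasm using your existing Hi-C. Collapsed regions and CLR errors in an Unzip assembly can mimic exactly the gene absences you're looking for.

1. Extract high molecular weight DNA from young leaves of the same vine. Aim for at least 30 Gb, about 30× per haplotype. One Revio cell is ample and should cost roughly $1,500 to $2,500 with the library, but get a quote now.
2. Sequence the known parent to 30× with Illumina for a few hundred dollars, after confirming its identity with SSR markers.
3. Run hifiasm in Hi-C mode and scaffold each haplotype to 19 chromosomes. Cultivar k-mers absent from the known parent mark the other parent's haplotype, letting you label chromosomes and spot phase switches.
4. Annotate both, transfer genes in both directions with Liftoff, and compare with SyRI. Accept an absence only when reads span the deletion and the gene's unique sequence has about half the normal Illumina depth.

Allow about three months for sequencing and assembly. If HiFi falls through, phase SNPs with HapCUT2 using CLR and Hi-C, check them against the parent, then split the reads and assemble each set with Canu. That's cheap, but needs more polishing and validation. Either way, confirm your key genes by PCR.

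If you try FALCON-Phase on the Unzip assembly instead, it can discard unaligned haplotig ends and their genes. Compare k-mer completeness before and after, and if it drops, edit the placement script to keep full-length haplotigs. Call differences from its unzip-style output, since pseudohaplotypes copy primary sequence where haplotigs are lacking and can hide real absences.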